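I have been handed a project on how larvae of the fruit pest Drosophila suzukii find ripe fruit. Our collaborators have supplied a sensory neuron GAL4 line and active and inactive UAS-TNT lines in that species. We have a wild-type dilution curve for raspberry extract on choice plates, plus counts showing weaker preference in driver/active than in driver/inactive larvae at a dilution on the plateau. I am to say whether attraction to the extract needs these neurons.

A quick yes could credit the neurons with a defect that belongs to the stock. In melanogaster, the active TNT strain can apparently blunt attraction with no driver present, even when backcrossed and tested on the wild-type plateau. The inactive line would not reveal that. The evidence is narrow, and I don't know whether it extends to suzukii, so I need to look.

I'll cross both TNT lines to our background strain and run those progeny, along with driver/inactive larvae, through the dilution series. The curve I care most about is active TNT alone. I'll settle on the weakest extract that attracts all three controls strongly and about equally, before testing any more silenced animals.

Then all four genotypes go on plates together. After a two-way ANOVA on driver presence and TNT form, I need post-hoc tests placing driver/active below both driver/inactive and active alone. My effect estimate will be the active-minus-inactive gap with the driver minus the gap without it. If active alone is just as impaired, I have shown no role for these neurons. Any conclusion covers that dilution only.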